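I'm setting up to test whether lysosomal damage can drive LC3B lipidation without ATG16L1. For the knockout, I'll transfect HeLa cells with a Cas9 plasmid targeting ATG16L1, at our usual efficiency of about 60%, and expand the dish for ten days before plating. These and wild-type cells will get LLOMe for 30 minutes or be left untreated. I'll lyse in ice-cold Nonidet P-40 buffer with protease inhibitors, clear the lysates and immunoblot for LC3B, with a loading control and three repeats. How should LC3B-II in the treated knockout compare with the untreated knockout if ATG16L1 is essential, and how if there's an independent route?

In a true null population, an essential role for ATG16L1 would leave LC3B-II essentially absent with or without LLOMe, whereas an independent route would produce an increase on treatment. The likeliest wrong answer here is an increase mistaken for that route, despite even loading, responsive wild-type cells and three agreeing repeats.

Working backwards, none of those checks establishes that the lysed cells lack ATG16L1. The dish was transfected at about 60% efficiency and expanded without selection or cloning. Roughly 40% of the cells therefore never received Cas9, and some of the rest will retain an unedited or functional in-frame allele. Ten days allows existing protein to decay in edited cells, but does not remove their neighbours. As a rough estimate, half or more of the population will remain competent. Since LLOMe induces strong lipidation, even a much smaller fraction could give a visible band.

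Loss of LC3B-II in the cleared pellet is a lesser concern, because Nonidet P-40 generally extracts enough to reveal this response, and such loss would tend to weaken the signal.

As planned, LC3B-II should rise in the treated knockout under both hypotheses, perhaps to roughly half the wild-type level or more, so the comparison cannot distinguish them. The remedy is to isolate several clones, confirm disruption of all alleles and loss of ATG16L1 protein, and include a rescue. In those clones, no induction would support an essential role, while a reproducible increase, absent with non-lipidatable LC3B G120A, would support an independent route.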